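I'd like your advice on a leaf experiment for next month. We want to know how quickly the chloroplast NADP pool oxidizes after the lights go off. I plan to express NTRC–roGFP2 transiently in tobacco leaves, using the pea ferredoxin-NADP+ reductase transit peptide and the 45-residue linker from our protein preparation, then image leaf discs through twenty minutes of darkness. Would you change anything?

I would swap in the 30-residue Gly/Ser/Ala linker before you infiltrate anything. Experience at the bench is that the 45-residue sensor does not accumulate in chloroplasts, even though it works as purified protein. The shorter version gets there with your transit peptide and has essentially the same NADPH response in vitro.

Assemble the transit peptide, NTRC with both catalytic domains, the new linker and roGFP2, in that order. Confirm that the sensor signal coincides with chlorophyll fluorescence before you interpret a time course.

Make an inactive copy too, with the same linker and serines replacing the reductase's four active-site cysteines. Test both as purified dimers with 500 μM NADPH, since monomers do not respond. The inactive copy still reacts to dithiothreitol and peroxide, so use those reagents only to set the reduced and oxidized limits of the 405/488 nm ratio in chloroplasts.

Image discs kept in the light at matching times. Then take your darkening kinetics from the 30-residue sensor, judged against those discs and the inactive copy.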